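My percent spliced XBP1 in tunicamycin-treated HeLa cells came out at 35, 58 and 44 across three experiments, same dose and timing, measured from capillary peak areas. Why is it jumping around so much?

My best bet is variation in the cells, with the PCR second. To tell them apart, rerun all three cDNAs in triplicate from one master mix, in one capillary run. If 35, 58 and 44 come back within a few points, the difference arose before the PCR.

In that case, look first at confluence and feeding, since the tunicamycin response depends on how actively cells are making glycoproteins. Seed a fixed number at similar passage, treat at about 70% confluence and give fresh medium at a set time. Use single-use aliquots of one stock, warmed until clear. You may also be on the steep part of the response, where small differences matter. Sampling at 2, 4, 6 and 8 hours with 1, 2.5 and 5 µg/mL should reveal a steadier condition.

If the reruns disagree, suspect heteroduplexes. Spliced and unspliced strands anneal in late cycles and can form an extra peak that distorts the ratio. Drop to about 25 to 28 cycles or use denaturing separation, and check that neither peak is saturated.

Next time, include 2 mM DTT for an hour as a near-maximal control, plus one reference cDNA in every run. Some spread between days is normal, so if it persists, compare conditions within each experiment and analyse with experiment as a blocking factor.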